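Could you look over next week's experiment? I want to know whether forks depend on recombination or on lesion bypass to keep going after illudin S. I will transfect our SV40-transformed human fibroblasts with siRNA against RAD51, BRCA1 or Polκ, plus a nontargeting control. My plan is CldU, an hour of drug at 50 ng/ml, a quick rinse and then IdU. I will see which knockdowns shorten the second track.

Put 3 h in drug-free medium between the rinse and IdU, or a bypass defect could look nearly normal. In one such line, PCNA-K164R tracks shorten only slightly at first but significantly 3 h after washout, unlike wild type. That delayed schedule also reveals shortening after Polκ depletion, but none after BRCA1 or RAD51 depletion.

Use 30 min pulses of 25 µM CldU and 250 µM IdU, include vehicle dishes, and compare lengths without requiring the colors to touch. Make Polκ your positive control, and interpret the recombination knockdowns only once its tracks shorten.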